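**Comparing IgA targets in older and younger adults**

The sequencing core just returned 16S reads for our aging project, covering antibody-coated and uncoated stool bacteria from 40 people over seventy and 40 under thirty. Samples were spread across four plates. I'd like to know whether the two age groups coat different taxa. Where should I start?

**Best answer:** Before any subsampling, save each person's rel_depth = log2(coated reads / uncoated reads). Rarefying equalizes totals, yet this original imbalance can linger in IgA scores and pass for aging.

Plot it by age group, since adjustment only works if the groups overlap. After rarefying and scoring, test rel_depth and plate using PERMANOVA on Euclidean distances, as the effect is too poorly characterized to predict. Model each taxon as score ~ age_group + rel_depth + plate + sex, with false discovery control. Also report the fit without rel_depth, because real coating differences can shift read yields.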